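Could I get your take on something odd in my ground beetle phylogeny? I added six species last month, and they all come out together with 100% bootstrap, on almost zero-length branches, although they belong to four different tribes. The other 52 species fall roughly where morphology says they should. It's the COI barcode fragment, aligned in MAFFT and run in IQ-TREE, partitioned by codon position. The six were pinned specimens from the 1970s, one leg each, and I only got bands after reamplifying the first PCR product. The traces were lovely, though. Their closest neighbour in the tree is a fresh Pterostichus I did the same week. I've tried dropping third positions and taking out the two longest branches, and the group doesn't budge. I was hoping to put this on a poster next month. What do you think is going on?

Almost certainly you sequenced a contaminant, probably from that fresh Pterostichus. DNA from 1970s specimens is often too fragmented for the full barcode, so reamplification picks up stray modern DNA and gives lovely traces.

Compare the six directly with that sequence. Near identity would confirm it. If they differ, BLAST them and check your other recent samples for the source.

Re-extract away from PCR products, using fresh reagents and filter tips, and carry extraction and PCR blanks throughout. Amplify overlapping fragments of 130 to 200 bp, in a single round of about 40 cycles with BSA, and check each against the Pterostichus before assembling.

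Drop the six sequences now. If the repeats fail, look for those species in BOLD or GenBank, or present the 52.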